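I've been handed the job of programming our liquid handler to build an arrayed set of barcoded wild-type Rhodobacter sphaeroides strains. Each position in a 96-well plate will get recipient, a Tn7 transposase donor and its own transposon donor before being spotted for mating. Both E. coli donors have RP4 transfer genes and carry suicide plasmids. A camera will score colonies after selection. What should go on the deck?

I need one more reservoir, for an E. coli conjugal helper with pEVS104. I'd have thought the donors' own RP4 genes were sufficient, but wild-type R. sphaeroides can yield no colonies from those three partners, and a robot would be mixing the same three. Adding the helper gets integrants back, though the mechanism hasn't been worked out. If spots remain sparse, I'll switch to a recipient already making TnsABCD from the curable replicating plasmid pTNS++, which recovers far more than triparental mating. The first run gets helper in every well.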